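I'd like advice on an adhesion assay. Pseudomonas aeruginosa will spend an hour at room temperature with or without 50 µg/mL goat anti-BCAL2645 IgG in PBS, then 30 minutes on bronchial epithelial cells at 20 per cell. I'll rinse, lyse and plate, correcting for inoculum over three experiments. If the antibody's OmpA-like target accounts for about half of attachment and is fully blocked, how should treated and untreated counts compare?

From the bacterium's side, the first hour is a mild pause in buffer. P. aeruginosa tolerates this well, grows little and keeps its outer membrane proteins, and both groups experience the same wait. Meanwhile, IgG at roughly 0.3 µM has ample time to bind. On reaching the epithelium, the bacterium warms and resumes metabolism, but 30 minutes allows little division or replacement of its surface, so it should still be blocked when it attaches.

One concern is that any goat IgG, or an additive accompanying it, might hinder attachment. To mimic the expected effect, this would have to prevent about half of binding. However, P. aeruginosa lacks a strong Fc-binding coat like protein A, 50 µg/mL is a modest protein concentration, and any preservative is diluted from the stock. Without complement, IgG is also unlikely to kill it. A large nonspecific effect is therefore improbable, although matched nonimmune goat IgG would document this.

The bacterium could also be cross-linked to a neighbour, making two cells yield one colony. Substantial clumping is unlikely in a dilute suspension with antibody in excess against a small surface protein, and a glance under the microscope would reveal it.

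With the target fully blocked and other adhesins still working, treated counts should be about half of untreated counts after inoculum correction, a drop of roughly 0.3 log. These counts represent all cell-associated bacteria, which at 30 minutes will be mostly attached, with only a small internalised fraction.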